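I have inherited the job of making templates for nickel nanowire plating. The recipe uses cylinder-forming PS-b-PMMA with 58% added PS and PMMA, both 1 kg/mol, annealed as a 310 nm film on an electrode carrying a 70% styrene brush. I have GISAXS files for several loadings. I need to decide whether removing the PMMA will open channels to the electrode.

I doubt it will. That brush suits neat cylinders, but plentiful short chains probably crowd the substrate and reverse the preference. I expect horizontal cylinders, which put PS against the PS-rich brush. Lamellar blends should mostly stand through this thickness, letting both homopolymers reach the bottom. I will trace the primary peak q* from the lowest loading and treat a dominant in-plane peak at (√3/2)q* as lying cylinders. Support for this is narrow and my electrode may behave differently, so I want a cross section before plating.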